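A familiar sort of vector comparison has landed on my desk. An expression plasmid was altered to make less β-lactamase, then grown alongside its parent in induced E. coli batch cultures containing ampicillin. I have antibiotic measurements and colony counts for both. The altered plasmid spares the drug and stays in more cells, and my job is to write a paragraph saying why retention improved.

Both observations could follow from making less enzyme without one causing the other, since ampicillin often runs out early in production. I need induced cultures of both constructs with and without antibiotic. Every few hours, I will divide selective by plain colony counts and subtract the parent's retention from the variant's. A smaller gain without drug would implicate selection. A similar gain would exclude that explanation and point to reduced marker burden, without proving it. Meanwhile, my paragraph will propose burden, however minor it seems, and report drug persistence separately.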